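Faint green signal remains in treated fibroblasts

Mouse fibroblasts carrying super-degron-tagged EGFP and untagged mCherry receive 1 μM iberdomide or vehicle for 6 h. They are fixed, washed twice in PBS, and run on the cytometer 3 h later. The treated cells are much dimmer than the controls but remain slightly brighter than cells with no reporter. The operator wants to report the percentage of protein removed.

Report the depletion as measured. A dose this high causes trouble when living cells must rebuild the protein after washout, since their signal rises at 3 h and drops again by 6 h. These cells were fixed before washing, so neither recovery nor relapse can occur.

Using geometric means from mCherry-positive cells, calculate (EGFP − background)/mCherry and divide by the value for identically fixed vehicle cells. Subtract the result from one and multiply by 100. A remnant of up to about a tenth is normal, and the protocol needs no change.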